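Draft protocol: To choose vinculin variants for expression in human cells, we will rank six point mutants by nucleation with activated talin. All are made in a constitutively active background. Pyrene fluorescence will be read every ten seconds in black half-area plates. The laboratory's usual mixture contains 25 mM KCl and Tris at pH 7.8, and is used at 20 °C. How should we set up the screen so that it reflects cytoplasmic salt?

Comments: This would borrow one condition from the cell and inherit the rest from the bench. Such a hybrid can be harsher than either setting, because a change that hinders a reaction may be offset in life by others that help it.

Added KCl probably screens the attractions these proteins rely on, whereas body temperature and neutral pH plausibly give them more actin nuclei to stabilise. In your cool, alkaline mixture, even the parent complex shows no nucleation at 75 mM KCl. Harmless and damaging mutations could therefore look identical, and the ranking would be lost.

To avoid that false negative, move salt, temperature and pH together to values where the parent is strongly active.

1. Screen in 100 mM KCl at 37 °C and pH 7.0, adjusting the pH warm.
2. Prewarm plates and solutions, and measure the temperature in a well.
3. Pilot actin alone at 1.5–2.5 µM, using less if the lag is too brief to measure.
4. Also run the parent and each mutant in 25 mM KCl at 20 °C and pH 7.8, to distinguish sensitivity to conditions from general inactivity.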